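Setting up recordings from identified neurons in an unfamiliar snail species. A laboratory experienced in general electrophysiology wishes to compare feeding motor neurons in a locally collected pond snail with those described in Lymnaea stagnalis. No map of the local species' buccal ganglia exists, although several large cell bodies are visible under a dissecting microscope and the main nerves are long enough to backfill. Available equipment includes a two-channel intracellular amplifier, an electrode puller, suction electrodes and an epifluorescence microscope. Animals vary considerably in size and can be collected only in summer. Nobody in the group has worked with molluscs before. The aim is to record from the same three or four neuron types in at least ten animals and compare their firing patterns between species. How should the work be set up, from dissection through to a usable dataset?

Spend the first few weeks making a small map, identifying cells by axon route, synaptic input and firing phase as well as position. Learn on cultured Lymnaea before summer, since you need comparison data from the same rig anyway. A few days in a snail lab would help greatly.

- Collect from one site, confirm the species by COI barcoding and keep vouchers. Hold 50 or more similarly sized adults at 20°C, try breeding them, and withhold food for a day before recording.
- Dissect in cold Lymnaea saline (in mM, 50 NaCl, 1.6 KCl, 3.5 CaCl2, 2 MgCl2 and 10 HEPES, pH 7.9). Pin the buccal ganglia on Sylgard with the brain attached to preserve descending drive.
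- Backfill each nerve in three to five animals from a Vaseline well, using 5% Neurobiotin overnight at 4°C, then fix and stain with fluorescent streptavidin. Look first for counterparts of the large B1 to B4 cells.
- For recording, soften the sheath with a protease type XIV crystal for about a minute and rinse well. Increase exposure gradually, because overdigestion ruins cells. Use 20 to 40 megohm electrodes containing 3 M potassium acetate.
- Record two cells alongside a buccal nerve, which provides your phase reference. If the preparation stays quiet, stimulate a dorsobuccal nerve or try 10 to 100 µM dopamine, treating both species alike.
- Photograph every impaled cell and fill examples of each type with Lucifer yellow, using negative current. Back those electrodes with lithium chloride, since potassium precipitates the dye.

Confirm motor function in a few preparations with the buccal mass attached, looking for muscle potentials that follow spikes one for one. Then fix your identification criteria and record ten minutes per cell at constant temperature, allowing 20 to 30 animals per species.

Compare cycle period, burst phase and spikes per burst, with the animal as the replicate. If neighboring cells cannot be distinguished reliably, compare them as a class.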